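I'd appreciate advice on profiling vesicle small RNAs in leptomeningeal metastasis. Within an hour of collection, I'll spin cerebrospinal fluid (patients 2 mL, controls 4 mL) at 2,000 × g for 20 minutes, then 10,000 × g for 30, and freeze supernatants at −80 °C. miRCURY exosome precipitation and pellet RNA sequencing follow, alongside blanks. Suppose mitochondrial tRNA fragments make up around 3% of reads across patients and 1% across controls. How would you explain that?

Your patients' fluid will usually contain more tumour cells and leukocytes than control fluid, so contamination from broken cells would not cancel between groups. However, you spin within an hour, the first spin removes cells, and 10,000 × g for 30 minutes removes most mitochondria and large debris, all before freezing. For processing damage to explain the result, it would have to supply about two thirds of the patients' mitochondrial tRNA reads despite those steps. That seems unlikely.

Material already released inside the patient is different. Small vesicles and protein-bound RNA fragments survive both spins, and precipitation collects both. Patients have more cell turnover and often more protein in their fluid, so the non-vesicular share of the pellet need not match that of controls, and blanks cannot reveal this. It could be a substantial share, which limits what you can say about the carrier, although the difference would still be biological.

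The unequal volumes do not directly change a percentage. They could matter if RNA-poor controls contain more reagent background, diluting their mitochondrial reads. To produce a threefold difference, though, the genuine fraction of control libraries would have to be a third of that in patients. The larger control volume works against this, and your blanks and mapping rates should expose it. Check that the difference persists among confidently human reads.

I would read the result as a real relative increase in extracellular mitochondrial tRNA fragments, most likely released in vivo by tumour, inflammatory or injured cells, with mitochondria carried over during preparation contributing little. Describe it as enrichment in the precipitated fraction, since it does not establish tumour origin or selective exosome loading. To call the fragments vesicle cargo, show that they accompany vesicle markers on size exclusion and resist protease plus RNase unless detergent is added.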